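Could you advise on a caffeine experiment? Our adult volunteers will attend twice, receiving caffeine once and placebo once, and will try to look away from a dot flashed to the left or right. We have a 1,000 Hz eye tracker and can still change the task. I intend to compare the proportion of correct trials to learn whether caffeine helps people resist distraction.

Wrong glances arise when the dot captures gaze or the rule slips, and response timing sets the mixture. Caffeine could change your average simply by hastening responses.

Make fixation offset the go signal, 0–350 ms before the dot, with a deadline 450 ms after offset. Retain fast guesses. Plot accuracy against dot-to-saccade time for each treatment, comparing the dip and the recovery to 75%. Read lapses only from each plateau.

Expect capture around 100 ms, although unhurried tasks often yield errors at 160–250 ms. Labs report mixed results, so pilot the timing yourself.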